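Peroxide's job in a channel recording is to tie two engineered cysteines together, so that we can see what the tie does to the current. Unfortunately, it can also reduce current through a single cysteine, possibly by permanent oxidation. Comparison with the unmodified channel then makes the tie look too powerful.

In lake research, BES is added to silence methanogenic microbes and reveal their share of methane production. In oxygenated water it can also boost production, possibly through photosynthetic bacteria, so their share looks too small. The chemistries are unrelated, but in each case an unintended action hides inside a subtraction, and its direction sets the error.

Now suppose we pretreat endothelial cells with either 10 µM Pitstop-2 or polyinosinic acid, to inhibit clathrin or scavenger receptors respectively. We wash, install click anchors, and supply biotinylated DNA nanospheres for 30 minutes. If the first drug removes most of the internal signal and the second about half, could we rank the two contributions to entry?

We have two subtractions, each with room for a hidden action. Entry is our intended target, like the tie or the methanogens, and attachment is the bystander. More attachment would mask inhibition, as in the lake, while less would magnify it, as in the channel. Analogy can't choose, but observation favours the second. Both contributions may be inflated, and unequally, so even their order is uncertain.

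Cells pretreated with endocytosis inhibitors can bind fewer nanospheres as well as admit fewer, even when the anchor should need no endocytic machinery. The explanation remains open. So expect two decreases, and stain for both, saturating external spheres with one streptavidin colour before permeabilising and adding another. Build a curve of internal against surface signal by titrating spheres on vehicle-treated cells. Only a drug's shortfall beneath that curve counts as evidence about entry, and it should be confirmed with a second attachment chemistry before we name a route.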